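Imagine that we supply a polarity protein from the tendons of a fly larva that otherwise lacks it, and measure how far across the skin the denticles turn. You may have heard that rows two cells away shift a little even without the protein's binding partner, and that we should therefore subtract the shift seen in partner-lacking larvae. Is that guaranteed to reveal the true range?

No, it is a first approach worth trying. You take each mutant's change from its own driver-only baseline, then subtract the control's change from the experiment's. The distant shifts are likely nonspecific, but you are assuming they add on similarly in mutants with different missing genes and starting patterns. A weak relay could also hide in sampling noise.

Still, simply taking the farthest altered row gives two cells even where binding is impossible. So run the control, and stay with one cell unless the distant shift clearly exceeds it and follows the intervening row.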